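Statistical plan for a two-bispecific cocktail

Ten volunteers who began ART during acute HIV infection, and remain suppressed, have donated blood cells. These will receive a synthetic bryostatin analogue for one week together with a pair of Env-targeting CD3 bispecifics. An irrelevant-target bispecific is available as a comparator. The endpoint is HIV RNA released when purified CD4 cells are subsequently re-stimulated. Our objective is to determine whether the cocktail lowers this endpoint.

Each volunteer's result will be read alongside the analogue's own effect. PKC agonist exposure can blunt the second response in some people, so even a matched comparison may miss an active cocktail.

Replicate cultures will receive vehicle (V), analogue alone (A), analogue plus comparator (C), or analogue plus cocktail (T). The comparator dose will equal the cocktail's total, with antiretrovirals always present. Following seven days of treatment, equal viable CD4 numbers from each arm will undergo three days of re-stimulation.

With T still masked, a prespecified rule will flag volunteers whose A/V shows a fall exceeding replicate variability. We will verify that C/A approximates one and that C leaves measurable room for reduction. The effect estimate is 100 × (1 − T/C), based on medians and accompanied by a rank test.

Results will appear overall and by flag, without exclusions. Null findings in flagged volunteers will count as inconclusive and prompt further enrollment. Because supporting evidence is slight, our A/V values must establish whether this analogue behaves this way. Reduced RNA will not be equated with killing.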